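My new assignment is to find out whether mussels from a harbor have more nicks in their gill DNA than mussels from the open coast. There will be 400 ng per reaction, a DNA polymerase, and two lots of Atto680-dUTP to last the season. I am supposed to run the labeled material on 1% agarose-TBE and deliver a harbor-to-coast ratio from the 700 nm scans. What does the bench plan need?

I am tempted to let electrophoresis do all the purification. However, some lots of Atto680-dUTP contain fluorescent impurities that move slightly slower than DNA, close enough to get into my measurement box. Others are clean. That comes from a small amount of bench experience, and I can't predict either of my lots from it. Extra fluorescence at both sites would flatten the ratio and could make a damaged harbor population look fairly ordinary.

Each lot therefore gets its own tube of mussel DNA and working-strength dye with the polymerase left out. I'll load that unpurified beside my faintest sample, probably a coastal one. Whatever shows near the DNA cannot be polymerase labeling.

If it matters at that scale, I'll put the stopped reactions through P30 spin columns, with an enzyme-free control treated identically to see whether the background clears. If it doesn't, I'll try the other lot. After scanning, I'll stain and express fluorescence per unit of DNA so that uneven recovery isn't read as a site difference.

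I will test both lots first, and skip columns only for a lot with negligible background.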